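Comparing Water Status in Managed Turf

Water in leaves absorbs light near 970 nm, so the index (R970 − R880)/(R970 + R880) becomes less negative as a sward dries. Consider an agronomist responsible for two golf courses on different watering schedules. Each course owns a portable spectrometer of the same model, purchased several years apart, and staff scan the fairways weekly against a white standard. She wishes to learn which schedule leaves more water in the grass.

She must first put both spectrometers on one scale. Units sharing a model name may contain different mirrors or gratings, and the resulting offset can survive white referencing and mimic a watering effect. Its size is poorly documented and must be measured locally.

She should scan the same turf simultaneously with both, from lush to parched, using matched geometry, panel and smoothing. If the difference A − B is steady across that range, she adds its mean to B's readings. Otherwise, she fits a Deming regression. She compares courses only after confirming agreement on separate patches.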